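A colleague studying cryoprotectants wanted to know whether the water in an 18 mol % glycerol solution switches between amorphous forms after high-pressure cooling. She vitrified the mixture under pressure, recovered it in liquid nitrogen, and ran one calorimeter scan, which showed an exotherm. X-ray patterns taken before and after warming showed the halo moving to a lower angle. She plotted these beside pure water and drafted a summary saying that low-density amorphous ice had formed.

That summary risks reporting a new phase where one glass has only relaxed. A solute-rich glass gives up its densification when it becomes mobile, releasing heat and shifting its halo much as water does. Even a compression step would not separate the explanations. Polyamorphism in glycerol solutions is thought to fade around 10–15 mol %, so for now she should report the shift and provisionally attribute it to relaxation.

The deciding question is whether the dense glass has a separate, lower glass transition. She should make a series from pure water to a concentrated glycerol reference and pressure-anneal each member to expose that feature. A starting recipe is 175 K at 1.9 GPa, followed by decompression at 140 K to 0.15 GPa and a quench.

Each sample then needs two scans. The first ends just after the exotherm, before crystallization. The second follows a 30-minute anneal near 128 K and cooling. Under magnification, two different glass transitions point to polyamorphism, whereas a single large one, common to both scans and resembling the reference, points to relaxation. A large transition in the second scan is insufficient by itself, since polyamorphic samples can show that too. In LiCl the lower transition lies near 120 K and the shared one near 140 K, but glycerol's values must come from her own series.

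Next she should vary the heating rate q from 10 to 50 K/min and fit ln q = constant − E/(R·Tg), where Tg is the onset and R is the gas constant. As rough guides, an activation energy E of 20–40 kJ/mol is water-like and 60–90 kJ/mol is solute-dominated.

Finally, patterns collected every 2 K should show whether two halos coexist or one slides over about 10 K. Broad halos can overlap and appear to slide, so diffraction and calorimetry must concur.

Findings are not uniform across laboratories, and she should check where her series loses the lower transition. If her mixture lies beyond that point, the summary should say that it relaxes continuously toward its ambient-pressure structure.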